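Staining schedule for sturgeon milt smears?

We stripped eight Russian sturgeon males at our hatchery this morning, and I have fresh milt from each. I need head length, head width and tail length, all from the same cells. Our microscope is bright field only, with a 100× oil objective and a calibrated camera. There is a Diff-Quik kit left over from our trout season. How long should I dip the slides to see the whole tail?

In a stained smear, you measure the cell as the reagents have left it. Diff-Quik swells Russian sturgeon sperm heads despite fixation. Dips brief enough to spare the head leave the tail barely visible, while longer ones give swollen heads and still only faint tails. Plain eosin also swells heads, so I would use Spermac, which shows both parts at close to their electron microscopy dimensions.

1. Put the smear in the Spermac fixative for 5 minutes.
2. Air-dry for 15 minutes at 37 °C.
3. Give it 1 minute each in A, B and C, with a tap water wash after each.
4. Air-dry, photograph at 1000× and measure about 30 cells per male.

Counting the acrosome with the head and the midpiece with the tail, expect heads roughly 8 µm long and 1.3 to 1.5 µm wide, and tails of 50 to 55 µm. This advice rests on limited evidence, so inspect a few slides first. Rounded or much wider heads suggest swelling, and much shorter tails suggest unstained tips.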